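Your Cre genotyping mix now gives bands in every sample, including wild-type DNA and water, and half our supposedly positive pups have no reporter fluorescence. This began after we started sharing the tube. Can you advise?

The shared tube is most likely contaminated with Cre PCR product or positive DNA, so the nonfluorescent pups are probably false positives.

1. Discard the tube and any water or primers used with it.
2. Clean the bench and racks with fresh 10% bleach, decontaminate the pipettes, and use filter tips away from where gels are run.
3. Test unopened mix with water, wild-type DNA and a known positive. A persistent Cre-sized band in water implicates your other reagents or workspace, whereas a fuzzy band below 100 bp suggests primer dimer.
4. Once controls are clean, retype everything tested since sharing began, preferably from fresh biopsies, before culling or breeding. Check any confirmed Cre-positive, nonfluorescent pups for the reporter allele.

Single-use aliquots for each person should prevent a recurrence.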